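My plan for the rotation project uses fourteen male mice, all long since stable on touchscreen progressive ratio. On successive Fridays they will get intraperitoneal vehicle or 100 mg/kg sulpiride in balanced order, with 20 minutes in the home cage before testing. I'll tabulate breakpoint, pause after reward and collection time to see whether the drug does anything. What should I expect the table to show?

Expect no clear difference in any column, even though the mice will be roughly 30% less active. With this regimen, your three measures miss the drug's effect.

Log front and rear beam breaks during testing and convert them to rates. Work out every animal's percentage change from vehicle on all five measures, and show the means side by side with confidence intervals. If only the beam rates clearly decline, your conclusion should read, “At this dose and delay, sulpiride reduced activity with no detected change in task performance.”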